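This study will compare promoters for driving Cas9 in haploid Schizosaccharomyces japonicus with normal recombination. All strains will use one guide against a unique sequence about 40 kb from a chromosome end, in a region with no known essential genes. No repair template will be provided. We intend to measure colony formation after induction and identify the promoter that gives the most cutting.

Survival will be accepted as the endpoint only after the target has been checked. In S. pombe, almost every cell survives efficient cutting beside gal1, near a dispensable end, probably through recombination at a repeat about 20 kb inward. Whether S. japonicus behaves similarly is an open question, but if it does, strong promoters would look ineffective.

We will search tens of kilobases on both sides for repeats and essential genes. We will then induce a known active nuclease at the target and measure early cutting by qPCR across it, normalized to an uncut locus. Colonies will be counted with and without inducer, including no-enzyme and no-site controls.

Little apparent cutting will prompt an induction check and a repeat, because rejoined sites look uncut. Extensive cutting with near-normal plating will disqualify survival at this target, without identifying the repair route. We will then test an internal target with essential genes on both sides and no flanking direct repeats. Once counts fall sharply only with both enzyme and site, we will calibrate survival against cutting and rank the promoters there.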